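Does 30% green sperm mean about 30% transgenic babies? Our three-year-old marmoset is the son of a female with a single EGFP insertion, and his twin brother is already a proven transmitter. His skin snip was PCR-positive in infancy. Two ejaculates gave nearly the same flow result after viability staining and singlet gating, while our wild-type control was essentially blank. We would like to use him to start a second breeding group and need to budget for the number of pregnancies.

No. With that mother, you should expect either about half or none, and you have not yet established which.

His twin's blood stem cells probably colonised him before birth, and their descendants could explain the positive skin snip. Fluorescence at your level can also occur in a non-carrier whose sperm has no detectable transgene DNA. That rests on very little evidence, so your percentage cannot diagnose him either way.

Take a new biopsy and culture fibroblasts. Freeze them, thaw them and allow at least five days of regrowth to deplete blood cells, then amplify EGFP and a host gene. Process skin from a female with a male twin in parallel, and confirm that her culture ends up SRY-negative. Also test his sperm DNA, with his brother's and wild-type sperm as controls.

If both tissues are positive, budget for 50% carriers and verify the infants using the same culture treatment. If both are negative, choose another male. If the results are weak or disagree, purify the sperm to remove immune cells and repeat.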